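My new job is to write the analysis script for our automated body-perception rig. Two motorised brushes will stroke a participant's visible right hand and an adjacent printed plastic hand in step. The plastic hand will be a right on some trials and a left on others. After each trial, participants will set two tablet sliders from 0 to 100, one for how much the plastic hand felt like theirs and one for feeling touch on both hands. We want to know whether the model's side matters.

Averaging the sliders is tempting, but with rubber hands and ordinary questionnaires, a left model lowers ownership while dual-touch ratings stay high. Our rig asks the same questions about the same arrangement, so I expect an average to dilute the side effect here too, possibly enough to hide it. I will therefore keep the sliders in separate columns and summarise each by participant and model. The script will report touch as a secondary outcome, and its primary test will be a paired comparison of ownership between right and left models.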